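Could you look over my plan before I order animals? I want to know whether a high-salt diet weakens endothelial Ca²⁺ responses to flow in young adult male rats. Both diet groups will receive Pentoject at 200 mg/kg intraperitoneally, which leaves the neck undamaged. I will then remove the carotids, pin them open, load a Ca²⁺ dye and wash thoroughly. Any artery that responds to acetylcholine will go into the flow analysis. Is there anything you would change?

Switch your euthanasia method to rising CO₂, at the locally approved fill rate. Confirm death by an approved method that spares the neck, such as femoral exsanguination. Pentoject can almost abolish the carotid flow response, even after washing, so both diet groups could be silent and you would miss any effect of salt.

Your acetylcholine check would still pass. Flow seems to make the endothelium release its own acetylcholine, and applying the agonist would bypass that step.

Then run the experiment as follows.

1. Prepare fresh physiological saline with 5 mM glucose and 2 mM pyruvate.
2. Apply agonist-free flow at 2–2.5 dyn/cm². Nearly all control cells should respond.
3. Apply 100 nM acetylcholine separately, and report the percentage responding to each stimulus.

If your facility requires pentobarbital, first compare flow responses after that exact product and after CO₂ in a few rats. Record its brand, manufacturer, batch and excipients. Euthatal appears to preserve the response, but the evidence comes from one laboratory, so check for yourself and repeat whenever the product changes.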